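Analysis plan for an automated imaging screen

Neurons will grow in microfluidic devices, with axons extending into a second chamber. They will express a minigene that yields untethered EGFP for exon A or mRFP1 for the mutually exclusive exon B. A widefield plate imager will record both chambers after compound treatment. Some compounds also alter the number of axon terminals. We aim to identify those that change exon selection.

Somata and terminals will be scored separately against matching vehicle controls. Terminals may overrepresent the dominant exon, so pooled fluorescence could mistake altered growth for altered splicing. Because this expectation derives from one gene in fly motor neurons, tests will be two-sided.

Parallel devices will receive a fluorophore-swapped minigene. Each compartment's B:A score will be sqrt[(original red/green) × (swapped green/red)]. For each construct and independent culture, we will compute log2[(terminal B/A)/(somatic B/A)]. The average across the two constructs will estimate the color-independent shift, and half their difference will estimate the color contribution.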